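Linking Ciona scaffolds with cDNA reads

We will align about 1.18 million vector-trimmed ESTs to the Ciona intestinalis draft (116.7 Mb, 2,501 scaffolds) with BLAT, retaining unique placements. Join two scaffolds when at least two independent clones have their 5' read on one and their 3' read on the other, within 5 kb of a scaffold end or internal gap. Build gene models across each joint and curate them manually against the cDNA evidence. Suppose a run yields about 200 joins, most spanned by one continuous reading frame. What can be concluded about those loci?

The two end reads of a cDNA clone normally come from one transcript, so unique placements on different scaffolds indicate a gene spanning a break in the assembly. A chimeric clone could mimic this by fusing unrelated cDNAs, and a collection this large will contain some. However, such ligations pair transcripts essentially at random. A false join would require two independent clones to connect the same pair among thousands of genes, with both placements close to an end or gap. That should be rare even for abundant transcripts. Random fusions would also usually interrupt the reading frame or join unrelated protein fragments, which curation would expose, whereas most of these joints carry one continuous frame.

The roughly 200 joins can therefore be accepted as real links, with the strongest support for those spanned by a reading frame. These loci are single genes that were split across scaffolds in the draft. The cDNAs establish the order and orientation of their pieces and justify merged gene models, with the intervening genomic gaps recorded as unsized.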